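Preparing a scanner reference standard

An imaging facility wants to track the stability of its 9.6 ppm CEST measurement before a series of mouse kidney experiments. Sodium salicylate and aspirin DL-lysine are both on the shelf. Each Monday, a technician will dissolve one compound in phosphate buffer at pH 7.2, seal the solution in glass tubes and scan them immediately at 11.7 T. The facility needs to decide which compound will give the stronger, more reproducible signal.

The customary choice is the detected molecule itself, a rule that can fail in animals, where esterases rapidly convert aspirin and the precursor may reach tissue more effectively. These tubes, however, hold only buffered solution. They have neither enzymes nor a delivery step, and fresh aspirin remains essentially silent because its phenolic group is acetylated. Sodium salicylate is therefore correct. Keep concentration, pH, temperature and saturation settings fixed, correct for B0, and record 1 − Mz(+9.6 ppm)/M0, where Mz is saturated signal and M0 is unsaturated signal. Subtract the value for buffer alone.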